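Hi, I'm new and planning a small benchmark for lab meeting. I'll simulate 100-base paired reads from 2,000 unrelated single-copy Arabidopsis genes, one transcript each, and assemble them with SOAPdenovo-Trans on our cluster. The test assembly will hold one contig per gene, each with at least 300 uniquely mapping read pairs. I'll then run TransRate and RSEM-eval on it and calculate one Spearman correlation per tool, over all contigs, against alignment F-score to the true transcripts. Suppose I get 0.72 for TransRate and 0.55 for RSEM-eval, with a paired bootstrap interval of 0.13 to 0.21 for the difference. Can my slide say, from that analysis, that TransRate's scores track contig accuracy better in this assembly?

The claim concerns one assembly and one definition of accuracy, so the test is whether the two correlations make a fair comparison on those terms. Both use the same contigs and the same truth, and a paired bootstrap respects that. With one contig from each unrelated gene, treating contigs as independent resampling units is reasonable. An interval of 0.13 to 0.21 makes sampling noise an unlikely explanation.

Ambiguous mapping could distort either score, but single-copy genes without isoforms largely remove it. Sparse evidence is also a minor concern with at least 300 unique pairs per contig. The tools use different numerical scales, which Spearman correlation tolerates because it uses ranks.

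What each score ranks matters more. TransRate's contig score combines bounded measures of agreement between reads and contig. RSEM-eval's contig impact score is a log ratio expressing how much better the data are explained with that contig than with its reads treated as noise. Each well-explained pair adds to it, so it grows roughly with read count. An incomplete contig with 5,000 pairs can therefore outrank a perfect one with 400.

The design sets a floor on read count without equalising it. Even uniform coverage would give longer transcripts more pairs. The pooled correlation could thus penalise RSEM-eval for variation unrelated to accuracy. However, that would explain why its raw score tracks F-score less well, without making the observation false. The proposed sentence claims only that the scores track accuracy better in this assembly, which is exactly what was measured. Adjusting for read count would answer a different question.

Yes, with those numbers the slide can confidently say that TransRate's contig scores track accuracy, measured as alignment F-score, better than RSEM-eval's in this simulated assembly. Show both correlations and the paired interval for their difference.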